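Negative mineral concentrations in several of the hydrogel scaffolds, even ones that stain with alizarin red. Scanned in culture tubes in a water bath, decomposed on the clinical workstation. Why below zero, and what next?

Most likely the workstation is using the wrong zero. It assumes a background of water or body tissue, and a gel with different attenuation can land below that baseline. Alizarin red detects far less calcium than clinical CT, so real staining and a negative reading are compatible.

Scan unmineralised gels, soaked in the same medium, beside your samples three times. Then check these causes in order:

1. If the blanks are consistently negative too, it is baseline mismatch. Enter their low and high kV HU as the base material, or subtract their apparent concentration.
2. If negatives cluster at edges or dark spots, you are including tube plastic or bubbles. Use thin slices and central ROIs, and dislodge trapped air.
3. If the sign changes between repeats, it is noise. Raise the dose and average the scans.
4. If values change when you swap tube positions, suspect beam hardening. Space the tubes out near the centre of the bath.

Include hydroxyapatite standards in the same gel, at roughly 0, 10, 25, 50 and 100 mg/ml, to set the scale. Keep negative values in your averages, since zeroing them biases the result upwards.

If the scaffolds sit within about three standard deviations of the blanks, report them as below detection and use an acid extraction with a colorimetric calcium assay.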